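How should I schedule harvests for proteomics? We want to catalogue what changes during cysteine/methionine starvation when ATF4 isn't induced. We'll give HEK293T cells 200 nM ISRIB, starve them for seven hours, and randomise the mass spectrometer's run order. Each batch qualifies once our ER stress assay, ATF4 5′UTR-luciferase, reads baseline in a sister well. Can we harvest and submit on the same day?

Best answer. Instrument drift is the familiar scheduling concern, and your randomised order deals with it.

Look instead at the acceptance test, which certifies an absence through an indirect signal adopted from other conditions. When circumstances change, such a signal can go quiet before its target does. Here luciferase could pass batches that still contain induced ATF4, and its effects would enter your catalogue as ATF4-independent.

Although reporter and protein agree under ER stress, in this starvation ISRIB can erase the reporter's rise and remove only some of the protein. The reporter's weak induction is one possible explanation.

Schedule a pilot before booking the instrument. Collect luciferase and ATF4 blots together at seven hours from fed, starved and tunicamycin-treated cells, with and without ISRIB. Then freeze each real batch until its own blot is ready. If the band exceeds the fed level, analyse that batch as having partly reduced ATF4.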